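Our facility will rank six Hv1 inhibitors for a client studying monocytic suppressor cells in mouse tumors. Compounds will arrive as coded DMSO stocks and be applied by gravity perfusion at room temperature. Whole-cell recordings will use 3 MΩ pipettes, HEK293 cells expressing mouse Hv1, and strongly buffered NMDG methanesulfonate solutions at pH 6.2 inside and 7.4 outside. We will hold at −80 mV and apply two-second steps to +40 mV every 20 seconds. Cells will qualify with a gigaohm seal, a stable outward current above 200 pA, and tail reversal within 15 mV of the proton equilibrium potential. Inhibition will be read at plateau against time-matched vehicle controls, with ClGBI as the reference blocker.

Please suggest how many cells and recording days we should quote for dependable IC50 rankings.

The recording design should support a ranking. Your gradient puts proton reversal near −70 mV, so the channels should be closed at −80 mV and well activated at +40 mV. The solutions remove most competing currents, and the seal and reversal criteria make leak or endogenous conductances unlikely to pass as Hv1. Time-matched vehicle accounts for rundown and DMSO, while reading at plateau allows for compounds that reach their site slowly.

The main thing that could imitate block is a loss of the proton gradient. Large currents can deplete internal protons, but strong buffering and 20-second intervals should limit this, and a stable baseline shows that recovery is keeping up. A permeant weak base could also raise internal pH and reduce current without touching the channel. Vehicle and ClGBI would not reveal that, though I think it a modest risk with these buffers. Since you already measure tail reversal, it is cheap to distinguish: pore block should leave reversal unchanged, whereas alkalinization moves it positive.

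Numbers depend mostly on how long cells last. If each tolerates four or five cumulative concentrations, six cells per compound should usually resolve roughly threefold differences in IC50, assuming ordinary scatter. Closer compounds may remain tied. I would budget four completed cells per rig per day, although that is an estimate and slow equilibration would lower it. The resulting order will describe mouse Hv1 at this voltage and pH, and may differ in an acidic tumor.

Quote 54 completed cells, comprising 36 for the compounds, six for ClGBI and twelve for vehicle, over 16 recording days on one rig, including two days for finding concentration ranges. Spread each compound across at least three days. Repeat the reversal measurement at a concentration giving substantial but incomplete inhibition, and flag compounds that consistently shift it more than about 5 mV beyond vehicle. Report the IC50s with confidence intervals, ranking unresolved compounds as ties.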